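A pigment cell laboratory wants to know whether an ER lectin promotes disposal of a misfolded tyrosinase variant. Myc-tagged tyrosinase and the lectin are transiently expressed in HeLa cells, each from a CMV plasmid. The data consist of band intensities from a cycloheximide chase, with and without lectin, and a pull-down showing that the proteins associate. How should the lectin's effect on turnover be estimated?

The telling detail is that the substrate is driven by CMV, while the factors that ubiquitinate and extract it remain at native levels.

In a simple model, let S be the amount of substrate, all available for delivery by abundant lectin. Removal proceeds at VS/(K + S), where V is downstream capacity and K is the half-saturating load. The fractional removal rate is therefore V/(K + S). At large S, this approaches zero despite binding, and adding lectin cannot raise V. At small S, it levels off at V/K.

It follows that S must be set first. Express tyrosinase from a weaker promoter, such as SFFV U3, find the lowest quantifiable dose at constant total DNA, and only afterward titrate lectin. To cancel general expression effects, divide the tyrosinase ratio, with lectin over without, by that of an unrelated protein sharing its tag and vector. Work where lowering tyrosinase no longer lowers this value, then repeat the chase.

Saturation is a plausible model with thin evidence. A CMV construct already on that plateau needs no replacement.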